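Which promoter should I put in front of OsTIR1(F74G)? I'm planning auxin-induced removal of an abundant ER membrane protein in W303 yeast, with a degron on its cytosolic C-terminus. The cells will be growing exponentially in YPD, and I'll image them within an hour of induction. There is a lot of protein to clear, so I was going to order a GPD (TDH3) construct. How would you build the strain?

**Best answer:** Integrate one copy under the shortened ADH1 promoter (about 700 bp). That already makes the receptor non-limiting, so TDH3 depletes no better. It can also increase loss before induction and leave a larger fraction of some targets.

Tag with mIAA7-mNeonGreen and add 0.5 µM adamantyl-auxin. This combination removes about 90% of proteins such as Sec63 in 30 minutes, though others can be slower. Switch to TDH3 only if a side-by-side comparison, normalized to a tagged strain without receptor, shows less target remaining and acceptable loss before induction.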